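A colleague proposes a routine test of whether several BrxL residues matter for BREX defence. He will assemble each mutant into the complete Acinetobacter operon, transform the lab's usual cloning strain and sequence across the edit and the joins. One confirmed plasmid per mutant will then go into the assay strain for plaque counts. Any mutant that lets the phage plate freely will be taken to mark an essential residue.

Plaque counts cannot distinguish a disabling edit from an operon broken somewhere else. Complete Acinetobacter sp. 394 BREX assemblies can come back from DH10B with such damage in almost every clone, and his short reads could miss it. The host is the best guess at the cause, though assembly quality is also possible. He should transform the reactions directly into a strain known to keep the system active, which for this operon on pACYC is ER2683, and sequence several entire plasmids per mutant. Approve the plan with those two changes.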